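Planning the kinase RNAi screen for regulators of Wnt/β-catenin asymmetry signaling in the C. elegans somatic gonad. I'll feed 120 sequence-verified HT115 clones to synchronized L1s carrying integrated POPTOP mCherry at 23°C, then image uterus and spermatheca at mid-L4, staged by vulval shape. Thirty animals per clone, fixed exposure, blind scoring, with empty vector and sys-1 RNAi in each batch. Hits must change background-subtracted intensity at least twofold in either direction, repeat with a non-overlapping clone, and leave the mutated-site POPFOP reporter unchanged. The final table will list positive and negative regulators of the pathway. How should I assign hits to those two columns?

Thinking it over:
The tempting rule is that dimmer after knockdown means a positive regulator and brighter means a negative one. Off-target silencing shouldn't upset that, given the second clone, and vulval staging handles simple developmental delay. POPFOP offers reasonable protection against general transgene effects, although its low signal makes it better at revealing increases than decreases.

What bothers me is that this pathway builds the tissue I'm measuring. Its asymmetric divisions, beginning with Z1 and Z4, decide which descendants become distal tip, sheath, spermathecal and uterine cells. Too little signaling makes sisters adopt the unsignaled fate, and too much makes both adopt the signaled one. Excess signaling could thus remove proximal tissue and dim my field, putting a negative regulator in the positive column. Feeding from L1 may partly spare the first division, but later divisions use the same machinery.

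Could that reach twofold? Two founders produce roughly 140 somatic gonadal cells, and I image more than a day after they first divide. One early transformation or one missed round of division can halve a population, and a duplicated fate can double it. That already meets my threshold without any change in output per cell. Long-lived mCherry further blurs when the signal arose. A second clone would reproduce the altered anatomy, POPFOP could stay dim throughout, and sys-1 RNAi shows me only one way of disturbing the lineage.

I'll keep the screen, record hits as brighter or dimmer, and assign columns by examining only those hits at the Z1 and Z4 divisions, feeding from the mothers so knockdown arrives in time, diluted where embryos die. With a distal tip marker, both daughters taking proximal fates will mean a positive regulator, and both taking distal fates a negative one. Hits with failed divisions or normal asymmetry will remain unassigned. I can't predict how many signs would otherwise be wrong, but I'm quite sure mid-L4 brightness alone cannot tell me which.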